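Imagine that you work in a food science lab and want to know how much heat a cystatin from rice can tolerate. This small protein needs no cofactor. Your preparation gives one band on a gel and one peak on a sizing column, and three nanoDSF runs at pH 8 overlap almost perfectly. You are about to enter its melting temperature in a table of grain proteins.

All three runs could share the same passenger. Ordinary proteins can catch stray zinc on surface histidines, and metal that binds the folded form raises Tm. We cannot predict whether yours has, so test it. Leave half untouched. Give the rest, and separately the buffer and any ligand, an hour with buffer-equilibrated Chelex at 50 mg/mL. Remove the beads, match pH and concentration, and melt both halves in triplicate. A drop well beyond scatter suggests metal, especially if EDTA mimics it and adding metal back reverses it. Tabulate the treated value and say how you obtained it.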